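A microbiologist would naturally assume that, since the protein ParB snaps shut to load onto DNA, counting shut molecules measures loading. Yet in Bacillus subtilis they are almost undetectable while the chromosome is richly loaded, probably because they spring open faster than they close.

Cell biologists likewise expect drugs that stimulate autophagy, the cell's recycling system, to raise its marker LC3. Where recycling is already vigorous, faster destruction can lower the marker instead. In each case, a head count is mistaken for a measure of traffic.

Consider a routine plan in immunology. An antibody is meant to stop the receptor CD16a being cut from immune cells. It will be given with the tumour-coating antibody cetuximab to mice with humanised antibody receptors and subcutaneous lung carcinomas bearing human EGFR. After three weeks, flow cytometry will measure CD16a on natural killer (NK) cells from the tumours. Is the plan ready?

It too takes a single count as evidence about a single process, although anything else that adds or subtracts can reverse the result. Like ParB's closed form and LC3, surface CD16a turns over: cells make it and pull it inside, besides cutting it off. In these tumours, NK cells and macrophages can have less of it under a combination that works, probably because those other processes change. Success would look like failure.

The plan needs a different sample. Blood NK cells in this model lose CD16a with cetuximab, and the blocker prevents that loss. Bleed 7–10 mice each from control antibody, cetuximab and combination groups on day 21. Stain promptly in the cold, using an antibody that the blocker doesn't obstruct, and verify the loss before testing for rescue.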